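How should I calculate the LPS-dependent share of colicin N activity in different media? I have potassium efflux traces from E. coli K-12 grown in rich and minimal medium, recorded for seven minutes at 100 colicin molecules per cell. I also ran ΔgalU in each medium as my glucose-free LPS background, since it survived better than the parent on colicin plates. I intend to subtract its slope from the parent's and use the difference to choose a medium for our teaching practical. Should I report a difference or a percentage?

**Best answer:** Your background strain lacks a precursor supplier, but it still has the transferase that attaches glucose. At this dose, ΔgalU can release potassium almost as fast as wild type. Subtracting it would erase most of the signal you want, whichever way you report it, and could mislead your choice of medium.

The likely reason is residual receptor. With about a million LPS molecules per cell, even a hypothetical 1% remainder outnumbers your dose a hundredfold. That explanation is plausible, but the remainder needs measuring.

1. Sort your strains by function. WaaF and WaaG are backbone transferases, WaaQ adds a branch, and GalU supplies UDP-glucose. Treat branch and supply mutants as possible responders.
2. Use ΔwaaF as the background, since it resists colicin N in both growth and efflux assays. ΔwaaG also suits short runs, although its growth remains partly sensitive. Plates alone cannot validate an efflux control.
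3. Pilot every strain from each medium at your real dose and duration. Moles needed equal molecules per cell times cell number divided by Avogadro's number, so five billion cells need 0.83 pmol.
4. Suspend that many washed, mid-log cells in 6 ml at 37°C. Avoid high salt, as 300 mM NaCl prevents LPS binding in vitro. Allow about five minutes for potassium uptake, add colicin one minute after the baseline settles, and record every five seconds.
5. Zero traces at addition and subtract each strain's untreated drift. Divide the mutant's corrected initial slope by the parent's, using at least three independent runs. Accept the control only if it matches its untreated trace.
6. If ΔgalU responds, compare it with ΔwaaG and examine its LPS before deciding that glucose is unnecessary.

The share that depends on the LPS core is then one minus the ΔwaaF slope ratio. If it is near one in both media, choose the medium giving the clearest corrected parental signal.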